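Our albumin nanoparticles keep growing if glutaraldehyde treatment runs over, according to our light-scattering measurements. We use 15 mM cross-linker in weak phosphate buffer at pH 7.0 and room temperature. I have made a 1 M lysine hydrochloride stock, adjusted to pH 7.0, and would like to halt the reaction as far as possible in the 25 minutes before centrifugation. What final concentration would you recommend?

Start at 50 mM, treating it as provisional. A larger excess adds salt too, and can react more slowly despite finishing equally well overnight.

To check, omit the particles and prepare five doses: 20, 50, 100, 150 and 200 mM. Match the top dose's chloride in a sixth mixture by supplementing 50 mM with 150 mM NaCl. If that supplement delays color, salt is contributing. Track absorbance at 437 nm, scaling every curve to the high doses' shared 24-hour plateau. Use whichever dose leads at 25 minutes, then wash promptly, because quenching will probably be incomplete.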